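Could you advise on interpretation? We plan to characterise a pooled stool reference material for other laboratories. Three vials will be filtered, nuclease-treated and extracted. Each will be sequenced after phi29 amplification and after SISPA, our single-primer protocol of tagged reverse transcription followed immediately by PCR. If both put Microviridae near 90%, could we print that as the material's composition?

Your certificate would rest on two procedures converging, and convergence counts only if they couldn't both be pushed toward that answer. Fly geneticists meet this when two ways of disabling a gene both produce sick adults, yet inherited null mutants are healthy. Different side effects possibly end in the same symptom.

Your equivalent symptom is a flood of Microviridae reads. Phi29 prefers their small single-stranded circles. SISPA might reach the same outcome because reverse transcriptase copies accessible DNA while duplex genomes stay shut, though that is untested. If your figure is too high, laboratories measuring accurately would appear to fail.

SISPA of this kind recovers single-stranded DNA viruses with no second-strand reaction, and can leave Microviridae as dominant as phi29 does. It therefore can't tell you whether 90% is an artifact. Since reports conflict, check your own material. Quantify the main Microviridae and several double-stranded phages by qPCR on unamplified extract, and see whether their ratios match the sequencing coverage. Until then, label the figure as a read share under those two protocols.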